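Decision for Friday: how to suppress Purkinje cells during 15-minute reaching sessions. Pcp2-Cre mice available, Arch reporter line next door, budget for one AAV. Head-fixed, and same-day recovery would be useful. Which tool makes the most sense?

I'd spend the AAV on Cre-dependent hM4Di if you need suppression for all 15 minutes and can accept recovery over hours. Try AAV8-hSyn-DIO-hM4Di-mCherry, around 200 to 300 nL at each of two or three sites in lobule V and simplex, ipsilateral to the reaching arm. Wait three to four weeks, then give deschloroclozapine at 0.1 mg/kg IP, 15 minutes beforehand. Run baseline first and recovery the next day, with drug-treated controls lacking the receptor. Suppression may be partial, so confirm expression and reduced simple spiking in two pilot mice.

Two alternatives win under different priorities:

1. If same-day recovery is essential and suppression during individual reaches will do, cross Pcp2-Cre to the Arch line. Use 1 to 3 seconds of green or yellow light, starting at a few mW, on a random quarter of trials. Ramp it off to limit rebound and add a masking light. Avoid 15 continuous minutes because of heating and pH shifts. Allow about three months for adult offspring.

2. If you want that trial-level control sooner, use the AAV for Cre-dependent ArchT, which also confines expression to your target.

Before Friday, ask whether the neighbors already have Pcp2-Cre crosses, since that would give you a nearly free pilot. With any of these tools, suppressing Purkinje cells disinhibits the cerebellar nuclei, so watch for involuntary limb movements at rest.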